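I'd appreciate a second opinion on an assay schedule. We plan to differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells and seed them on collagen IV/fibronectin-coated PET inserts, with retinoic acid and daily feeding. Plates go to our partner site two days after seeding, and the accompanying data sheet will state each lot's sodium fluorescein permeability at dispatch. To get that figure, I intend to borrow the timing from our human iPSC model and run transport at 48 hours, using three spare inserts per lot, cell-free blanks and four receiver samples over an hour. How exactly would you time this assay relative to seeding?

The first thing I'd question is whether the human timing transfers. Mouse cells generally differentiate faster, and cells taken through mesoderm may form a looser barrier than the usual human iPSC model, so their tightest point could fall before or after 48 hours. That would matter if you were reporting peak performance. Your sheet reports permeability at dispatch, though, and dispatch is at two days. Even if the barrier peaked on day one, measuring then would describe something you aren't shipping.

Next, would an hour still work with a leakier monolayer? Assuming a 1.1 square centimeter insert with 0.5 mL in the donor compartment, a permeability of one millionth of a centimeter per second transfers just under 1% of the fluorescein in an hour. At ten times that permeability, roughly 8% crosses. Both should be easy to detect, and the gradient stays nearly constant, so four samples should give a usable slope. The blanks will run faster, but their time course will show any flattening.

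Retinoic acid and daily feeding could shift the absolute value, but the spare inserts share that history with the shipped ones. Using spares also keeps dye and assay handling away from the product, and three is reasonable for a lot summary. The barrier may change in transit, but a figure labeled as measured at dispatch makes no claim about arrival.

I'm confident your schedule fits its purpose, so go ahead at 48 hours after seeding, as close to packing as practical. Feed the spares alongside the rest of the lot, add fluorescein at 48 hours, and sample the receiver at 15, 30, 45 and 60 minutes, with the usual corrections for sampled volume and blanks.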